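A reagent acts only where it can go, and adding it to a sample does not put it everywhere in that sample.

Consider purifying a large complex from a bacterial envelope. Lysozyme, added to intact cells to digest their wall, can leave the product swamped by wall-binding proteins, probably tethered to wall that the enzyme missed. Applying it after detergent has exposed the material can give a much cleaner preparation. The general point is that one enzyme can succeed or fail according to how it meets its target. Let us take that into an animal.

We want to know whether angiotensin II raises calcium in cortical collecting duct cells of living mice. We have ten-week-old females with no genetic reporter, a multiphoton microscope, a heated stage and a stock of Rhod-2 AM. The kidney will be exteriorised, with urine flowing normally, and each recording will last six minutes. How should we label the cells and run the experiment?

Again a reagent must get into organised, intact material, and whatever it misses will appear inert. The dye corresponds to lysozyme, and the duct cells to the hidden wall. If they stay empty, we will wrongly dismiss angiotensin. Which cells get missed is something we have to know from experience: injection under the capsule loads proximal tubules and leaves ducts nearly dark. Blocking export with sulfinpyrazone does not help, so access is the likelier problem.

We cannot dissolve our obstacle, so we use micropuncture. Find distal segments by their late filling with intravenous green tracer. Slowly infuse about 10 µM dye, as a pilot dose, into a tubule or the neighbouring interstitium. After 30 minutes, check the ducts' own cytoplasm. Then record three minutes before treatment and three after, with vehicle controls, because these cells can reach threefold peaks with no drug at all.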